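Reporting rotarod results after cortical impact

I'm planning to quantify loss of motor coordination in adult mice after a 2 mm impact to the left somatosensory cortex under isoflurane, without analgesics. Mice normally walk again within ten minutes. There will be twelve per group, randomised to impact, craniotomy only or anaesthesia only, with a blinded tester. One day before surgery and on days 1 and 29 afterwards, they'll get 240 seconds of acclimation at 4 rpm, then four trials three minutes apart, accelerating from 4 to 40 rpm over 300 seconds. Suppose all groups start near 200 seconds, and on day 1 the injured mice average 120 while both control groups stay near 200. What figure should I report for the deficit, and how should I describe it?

The obvious reading is a deficit of 80 seconds, or 40%, relative to the craniotomy controls. Your rod accelerates by 0.12 rpm each second, so injured mice fall at about 18 rpm, compared with about 28 rpm for controls.

Could they simply be less inclined to move a day after injury? That would matter greatly in an open field, where movement is voluntary, but the rod forces them to walk. Mice too lethargic to take part would be expected to struggle during acclimation or drop off early. Yours would be walking for four minutes at 4 rpm and then keeping pace for an average of two more as the speed climbs. They also normally resume walking within minutes of surgery, and the normal scores in both control groups argue against lingering anaesthesia or wound pain as the cause. Reduced spontaneous activity is thus an unlikely explanation for a loss this large.

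The straightforward reading holds. Average the four trials for each mouse, and give the difference from the craniotomy group with its 95% confidence interval, using twelve animals per group and reporting day 29 separately. You could write: "One day after cortical impact, mice showed impaired motor coordination on the accelerating rotarod, with mean latency to fall reduced by 40% relative to craniotomy controls (120 versus 200 seconds)."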